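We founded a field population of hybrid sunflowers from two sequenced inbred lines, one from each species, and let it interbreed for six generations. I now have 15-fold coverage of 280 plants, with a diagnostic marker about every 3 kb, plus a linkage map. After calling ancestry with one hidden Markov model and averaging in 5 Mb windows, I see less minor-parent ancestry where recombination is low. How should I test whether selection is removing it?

Your existing map is suitable for the usual test. Caller choice becomes a serious worry when introgression is rare and thousands of generations old. Tracts are then short enough to be missed, especially where recombination is high, which can distort or even reverse the fine-scale relationship with recombination.

Your population is six generations old. Tracts should be on the order of 1/6 Morgan, or about 17 centimorgans, and each will cover a great many diagnostic markers. They will be readily detected throughout the genome, so comparing several callers would add little.

Apply your normal depth and mapping filters, calculate the recombination rate for each window, and take its Spearman correlation with mean minor-parent ancestry. Neighboring windows share tracts, so get the confidence interval by leaving out one chromosome at a time in a jackknife. Then check the association with gene density as a covariate.

Drift has no preferred direction with respect to recombination. An interval above zero therefore supports selection against minor-parent ancestry, although such long tracts will not identify individual genes.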